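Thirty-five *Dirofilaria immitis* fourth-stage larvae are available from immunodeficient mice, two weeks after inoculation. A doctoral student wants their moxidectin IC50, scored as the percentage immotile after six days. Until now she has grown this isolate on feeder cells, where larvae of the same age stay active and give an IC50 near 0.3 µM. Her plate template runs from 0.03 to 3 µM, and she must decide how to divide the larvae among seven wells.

An IC50 depends on how the larvae developed as well as on the drug. Cultured heartworm larvae remain motile, but they reach only about half the normal length and often moult incompletely. Host-reared larvae can need one or two hundred times more moxidectin, probably because they are sturdier.

To derive the range, let K be the cultured IC50 and s the fold increase after host rearing. On a simple curve, the immotile fraction at concentration C is f = C/(sK + C). A highest dose of mK therefore gives f = m/(s + m).

Her template has m = 10. If s is 200, even the strongest well immobilises only about 5%, which among five larvae usually means none. Passing 50% requires m to exceed s. Setting m = 300 gives 60%, and m = 1,000 gives about 83%. **The series should therefore reach 300 to 1,000 times the cultured IC50, as far as solubility allows.**

1. Put five larvae each into vehicle and 0.3, 3, 10, 30, 60 and 100 µM. Add 200–300 µM only if it dissolves and larvae can be spared.
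2. Before dosing, examine the strongest solutions in complete medium for precipitate. Give the control the highest solvent level, and quote nominal concentrations.
3. Assay age-matched cultured larvae in parallel, comparing length and moulting.
4. Fit day-six percentage immotile to bottom + (top − bottom) × C/(IC50 + C).
5. Verify that the responses span 50%. If they all fall short, state that the IC50 exceeds the highest usable dose. Without an upper plateau, the estimate is approximate.

Evidence for the size of s is thin, so the parallel plate is her check on it. An IC50 in the tens of micromolar would not itself imply resistance or treatment failure in animals.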